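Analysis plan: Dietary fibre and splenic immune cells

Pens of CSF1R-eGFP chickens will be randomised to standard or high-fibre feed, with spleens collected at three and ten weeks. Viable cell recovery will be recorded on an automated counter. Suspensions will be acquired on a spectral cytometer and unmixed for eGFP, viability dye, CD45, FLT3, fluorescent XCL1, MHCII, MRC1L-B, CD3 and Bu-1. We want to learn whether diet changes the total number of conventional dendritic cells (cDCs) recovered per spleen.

Roughly a fifth of splenic cDCs in these reporter birds have little or no eGFP, although their surface CSF1R matches that of the others. This is a property of the cells, so spectral unmixing will not remove it. An initial eGFP gate would lower the totals and could make a shift in reporter expression look like a dietary effect on cell number. We will therefore define cDCs without eGFP.

1. We will acquire with a scatter threshold only. After unmixing, we will retain a wide leukocyte region and then singlets.
2. We will exclude dye-positive cells, because dead cells bind XCL1 without having its receptor, XCR1. We will record the live singlet count and then retain CD45-positive events.
3. All remaining events will enter a plot of FLT3 against XCL1 binding. The FLT3-high XCR1-positive cluster will constitute total cDCs. A fluorescence-minus-one sample will fix the XCR1 limit, and the bottom of the bright cluster will fix the FLT3 limit, excluding weakly stained macrophage-like cells.
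4. The primary outcome will be (total cDC events ÷ live singlet events) × viable cells recovered from that preparation. Diets will be compared at each age, with pen as the experimental unit.
5. As a secondary description, we will divide cDCs by eGFP against a non-transgenic control. Both portions will remain in the primary outcome.
6. We will verify that nearly all FLT3-high cells bind XCL1, and that both portions are MHCII-high and lack MRC1L-B, CD3 and Bu-1. Any sample without an eGFP-negative or low minority will prompt a review of parent gates and thresholds.

No fixed adjustment will be applied. Evidence for the size of the reporter-negative share is sparse, and it may vary with age, so we will report it bird by bird. Our conclusions will not cover any dendritic cell types with low or intermediate FLT3.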